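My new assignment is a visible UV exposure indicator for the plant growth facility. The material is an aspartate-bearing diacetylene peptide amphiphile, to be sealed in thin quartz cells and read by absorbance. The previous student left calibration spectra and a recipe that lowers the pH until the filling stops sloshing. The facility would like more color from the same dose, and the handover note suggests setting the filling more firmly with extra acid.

More acid could cost me color. The signal comes from polymerization, which seems to depend on exactly how the tails pack. Neutralizing carboxylates can make a solid filling whose tails are badly placed to react, so firmness is the wrong thing to optimize.

I'll start from a pH 7 solution in plain water at about 5 mM, sloshing or not. Identical cells will hold pH 5, pH 9 and the inherited recipe. Using the light source the facility wants monitored, I'll follow their spectra from half a minute to an hour and compare the growth in integrated absorbance across 400 to 700 nm. I'll also track the 640/530 nm ratio for blue, ordered polymer, remembering that both readings are relative. Then I'll close in on the most responsive pH. The support for starting at neutral is limited and comes from glutamate, so my aspartate compound might peak elsewhere.

A sealed cell can hold a liquid perfectly well. I'll recalibrate with whichever filling responds best, and recheck the pH after any change of peptide, salts or lamp.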